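Does a successful control prove that a negative is real? Consider an enzyme used to reveal galactose by removing it from the ends of sugar chains. It readily digests an ordinary standard, yet fails on zebrafish egg chains in which one galactose caps another. Those chains are wrongly counted as having no terminal galactose.

A control vouches only for the form of the target that it contains.

**Worked case**

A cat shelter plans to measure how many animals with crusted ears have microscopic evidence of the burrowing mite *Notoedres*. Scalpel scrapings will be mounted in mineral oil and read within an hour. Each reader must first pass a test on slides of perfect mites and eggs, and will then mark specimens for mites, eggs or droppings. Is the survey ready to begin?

The readers are validated on pristine examples but will face mixed material, in which unfamiliar forms tend to go unreported. Their test slides are the ordinary standard, and cut mites and hatched shells are the capped chains. Competent staff could therefore underestimate infestation. The resemblance ends usefully there, since people can learn new forms and no replacement detector is needed.

Human scabies is often represented on a slide by fragments with nothing intact, which is reason to suspect the same in cats. Before starting, add verified legs, mouthparts, body pieces and split shells to the test set. Give mite fragments and shell fragments separate, defined columns, and refer uncertain scraps to a second reader. Comparing positivity with and without those columns should show whether the original sheet would miss cases.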